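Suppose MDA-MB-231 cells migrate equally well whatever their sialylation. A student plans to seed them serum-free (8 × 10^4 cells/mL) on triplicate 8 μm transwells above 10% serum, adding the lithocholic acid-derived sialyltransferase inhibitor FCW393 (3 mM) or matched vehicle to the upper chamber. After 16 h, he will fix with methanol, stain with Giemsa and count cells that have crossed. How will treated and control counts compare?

If sialylation is irrelevant, the counts should match, provided the inhibitor does nothing else. But 3 mM strikes me as very high. Lithocholic acid itself injures cells at roughly tens to hundreds of micromolar, although a derivative's threshold may differ.

Assuming 0.2 mL in the insert, I have 16,000 cells and 600 nmol of compound, or about 40 pmol per cell. Each cell has very roughly 0.1 pmol of membrane lipid, so this hydrophobic compound is in several-hundredfold excess, with no albumin initially present to bind it.

Could the lower chamber rescue them? Even complete equilibration with 0.6 mL leaves 0.75 mM. Its serum supplies roughly 25 nmol of albumin, whose few binding sites per molecule would saturate. Equilibration also takes hours, as does migration, whereas membrane damage can begin within minutes. Precipitation might limit the dissolved dose, but would leave the cells in a saturated solution with solids settling onto the pores.

I therefore expect far fewer treated cells to cross, possibly almost none, because they are injured or dead. That would mimic migration inhibition. He should check whether 3 μM was intended, then choose a soluble dose that preserves viability over 16 hours without serum. At that dose, counts should match the controls.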